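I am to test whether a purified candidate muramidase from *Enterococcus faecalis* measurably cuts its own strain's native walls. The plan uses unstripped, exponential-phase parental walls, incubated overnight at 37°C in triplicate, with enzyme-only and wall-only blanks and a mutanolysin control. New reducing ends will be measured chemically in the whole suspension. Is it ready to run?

A possibly feeble enzyme on a sturdy substrate makes me pause. When a signal demands something beyond the activity itself, real positives drop out. Microscopists meet this when motors bound to microtubules look sparse because diffraction also requires them to hold still.

On a zymogram, the added demand is loss of wall material. Parental walls can hide a hydrolase there, probably because cross-links keep the cut pieces together. That is the reason for casting less cross-linked cells of the same background, with and without their polymers.

But does anything have to fall apart here? Each glycan cut creates a reducing end, and I am assaying the whole suspension, insoluble material included. A cut counts whether or not a fragment comes free. Parental walls are also exactly what the question concerns, so I will run the triplicates as written.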